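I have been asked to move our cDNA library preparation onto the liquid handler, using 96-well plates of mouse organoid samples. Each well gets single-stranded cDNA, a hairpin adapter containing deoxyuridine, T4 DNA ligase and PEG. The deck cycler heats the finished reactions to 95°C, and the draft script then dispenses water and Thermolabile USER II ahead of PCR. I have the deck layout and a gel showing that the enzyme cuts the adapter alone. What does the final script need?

I need a silica cleanup plate before the enzyme dispense. My gel covers only free adapter; in a heated ligation, I should expect roughly a tenth of the ligated hairpins to open. I will bind each reaction to silica that retains short single strands, elute in 16 µL water, add 2 µL each of 10× CutSmart and USER II, and hold at 37°C for 15 minutes. Most product should then open, provided the deoxyuridine sits in the stem. Plate recovery is untested, so I will measure it with a product-sized oligonucleotide.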